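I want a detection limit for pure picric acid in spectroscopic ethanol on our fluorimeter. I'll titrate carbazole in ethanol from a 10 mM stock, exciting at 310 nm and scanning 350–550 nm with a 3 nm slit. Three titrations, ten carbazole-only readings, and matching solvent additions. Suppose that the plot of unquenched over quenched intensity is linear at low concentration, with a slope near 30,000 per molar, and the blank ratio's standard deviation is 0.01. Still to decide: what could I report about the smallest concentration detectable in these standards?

Your slope and blank scatter are both expressed in terms of the intensity ratio, so they can be combined directly. Three standard deviations is a ratio change of 0.03, and dividing by 30,000 per molar gives 1 μM.

Other quenchers, such as metal ions or other aromatics, could mimic picric acid in an unknown sample. Here, though, you have pure compound in spectroscopic ethanol, and your matching solvent additions would reveal any effect of dilution or solvent impurities. There is no credible source of enough interferent to alter this limit.

Picric acid also absorbs both your excitation light and carbazole's emission near 350–370 nm. With a rough combined absorptivity of 20,000 per molar per centimetre in a standard 1 cm cuvette, this inner filter effect could contribute a slope of roughly 23,000 per molar, much of what you see. That would matter if you called the slope a molecular quenching or binding constant. However, attenuation is still a reproducible response to picric acid, so it does not invalidate an empirical detection limit in a fixed optical arrangement.

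You can report an estimated detection limit of about 1 μM, or 0.23 mg/L, for picric acid in ethanol by the three-standard-deviation criterion, with a quantification limit of about 3.3 μM. These are final concentrations in the cuvette. State the carbazole concentration, wavelengths, slit and cuvette geometry, and describe the slope as an apparent Stern–Volmer constant. Include standards around 1–3 μM using an intermediate dilution, since reaching 1 μM in 3 mL would take only 0.3 μL of your 10 mM stock.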